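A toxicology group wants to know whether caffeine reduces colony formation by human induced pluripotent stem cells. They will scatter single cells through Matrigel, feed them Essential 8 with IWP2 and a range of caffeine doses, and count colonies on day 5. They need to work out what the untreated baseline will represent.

Suppose N cells are seeded, a fraction s survives isolation, and a fraction g of those grows. Colonies then number N × s × g, so percentage cloning efficiency is 100 × s × g. Counts reflect growth potential well only when s is high. Y-27632 alone leaves s depressed in sparse gels fed albumin-free Essential 8. Therefore, seed every dose group with 1% (w/v) serum albumin plus 10 µM Y-27632, which brings survival near that with 10% CloneR. Laboratories report mixed results, so first compare untreated gels with and without albumin.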